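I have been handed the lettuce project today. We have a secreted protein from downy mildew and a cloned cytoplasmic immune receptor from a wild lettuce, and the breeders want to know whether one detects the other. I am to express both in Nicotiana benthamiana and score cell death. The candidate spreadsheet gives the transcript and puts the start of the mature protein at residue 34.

That means discarding 33 residues, which is a lot for a signal peptide. If the software has overshot even slightly, I could lose something needed for stability or recognition and see a healthy leaf despite a true match. I cannot simply leave everything on, since that prevents recognition of certain effectors. I will get the complete coding sequence and build proteins beginning at residues 1, 21, 26, 30 and 34, adding ATG to the shortened ones. All go into the same vector, with and without receptor. Repeatable, receptor-dependent death from any one counts as recognition.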